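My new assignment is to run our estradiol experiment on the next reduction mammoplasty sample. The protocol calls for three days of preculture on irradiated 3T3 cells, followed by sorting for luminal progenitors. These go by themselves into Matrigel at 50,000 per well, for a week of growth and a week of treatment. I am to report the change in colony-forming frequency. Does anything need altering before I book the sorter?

Seeing 3T3s in an estradiol protocol makes me pause. When they share the Matrigel with normal human luminal progenitors, they drive colony-forming frequency up on their own account, and most of the hormone's effect disappears against that background.

Here, though, they come before the sort. The treatment gels are dense and hold only progenitors. Cells briefly precultured on feeders and then handled this way are exactly the ones that show the roughly twofold response, so I have no reason to remove that step.

My schedule, then:

1. I'll preculture for three days as written and sort the luminal progenitors.
2. I'll plate 50,000 per well in a 96-well plate, on 50 µL of set Matrigel, using the phenol red-free, growth factor-reduced kind.
3. For week one, I'll feed with phenol red-free SF7 plus 100 µg/mL bovine pituitary extract.
4. For week two, I'll use phenol red-free SF7 in three arms: ethanol, 10 nM estradiol, and estradiol with 500 nM fulvestrant, which should wipe out the gain.
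5. I'll break up the gels and score colonies per epithelial cell plated under identical conditions. Feeders belong in this assay too, since treatment is over by then.

Outcomes aren't uniform between labs, so I want to see how our own cells behave. Surplus cells from the same sort can go into side wells at the same density with 200,000 feeders, under ethanol or estradiol. If those start higher and respond by a smaller factor, that is masking in our hands.

For RNA, I'll rest spare gels in estrogen-depleted medium for 48 hours, treat, and collect at 24 hours, possibly again on day seven. I'll read PGR, GREB1, H19 and ESR1 as a group, remembering that this panel's performance in feeder-free gels isn't settled. I wouldn't throw out a culture simply over unmoved PGR and TFF1.

The preculture stays, and I'm booking the sorter.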